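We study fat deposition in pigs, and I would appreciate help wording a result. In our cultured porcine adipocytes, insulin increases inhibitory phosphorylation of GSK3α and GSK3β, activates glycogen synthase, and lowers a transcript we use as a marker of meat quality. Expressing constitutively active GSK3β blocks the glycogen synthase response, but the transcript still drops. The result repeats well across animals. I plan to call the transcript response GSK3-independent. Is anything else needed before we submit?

Calling it GSK3-independent could wrongly discard a GSK3α branch, because insulin still inhibits that isoform in your rescued cells. Glycogen synthase validates only the β construct.

Knock down α and β separately, confirm specificity, and measure both readouts, combining knockdowns if neither acts. Also test two distinct GSK3 inhibitors without insulin, and deplete the receptor and upstream AKT in turn with insulin. If α loss and both inhibitors lower the transcript, and upstream depletion blunts its fall, α is the likely mediator. Check by expressing active α. For now, write that active GSK3β was insufficient.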